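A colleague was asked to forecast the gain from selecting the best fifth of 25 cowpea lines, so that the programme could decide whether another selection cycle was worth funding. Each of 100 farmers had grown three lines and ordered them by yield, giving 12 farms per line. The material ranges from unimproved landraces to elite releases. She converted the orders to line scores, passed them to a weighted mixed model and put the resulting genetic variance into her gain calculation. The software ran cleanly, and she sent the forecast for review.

First check whether 12 farms per line can support a variance estimate for material this diverse. About 30 generally suffice when the genetic standard deviation (SD) is below twice the residual SD. Beyond that, more than 100 may be needed.

Rankings reveal distance only when a weaker line occasionally beats a stronger one. Lines that nearly always win or lose receive extreme scores with huge variances, so weighting almost erases them. Both tails are trimmed, and her forecast may therefore be too low even if she has picked the right lines.

The revision should proceed as follows.

1. Fit a Thurstonian model with normal errors, fixing residual variance at one and a reference mean at zero. The means m are then in residual SD units.
2. Invert the observed information matrix for covariances. Find quasi-variances q by minimizing the sum over pairs of [log(qi + qj) − log Var(mi − mj)]².
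3. Plot q against m. A U shape is normal, but exploding tails signal underestimation. List lines always placed first or last, which have no finite estimate. Do not delete them, since that also narrows the spread.
4. Fit mj = intercept + gj + ej by restricted maximum likelihood, with random line effects g and weights 1/q.
5. Calculate Cullis heritability as 1 − v/(2 × genetic variance), where v is the mean prediction error variance of pairwise line differences. Values below about 0.25 are unreliable and may be overstated.
6. Simulate her design, including true SDs above her estimate. Convert the values to ranks, rerun both stages, and record bias and failed fits.

The replication thresholds rest on limited single-environment simulations and offer no general correction factor. If her checks show substantial bias, she should add farms or report only the line order and withhold the forecast.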